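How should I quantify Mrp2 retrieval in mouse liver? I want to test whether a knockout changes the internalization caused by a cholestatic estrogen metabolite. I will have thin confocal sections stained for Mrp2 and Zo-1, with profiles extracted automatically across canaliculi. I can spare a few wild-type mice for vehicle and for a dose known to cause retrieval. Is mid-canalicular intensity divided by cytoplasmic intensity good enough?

Use those spare mice to find out. For Bsep in duct-ligated rats, your ratio separates groups less sharply than one measured at the tight junctions. That ranking may not carry over to mouse Mrp2, so compare the candidates.

Filter your profiles for two well-matched Zo-1 peaks, a deep valley and flat tails. Rank them equally on symmetry and valley depth, and take the top 20–30 per image. Unranked profiles can make even controls differ on a junction ratio.

From the same profiles, calculate center/cytoplasm, whole-profile variance and M/(N + F). Here M is Mrp2 in 0.5 µm windows on the Zo-1 peaks, N is Mrp2 in 0.5 µm windows of adjacent cytoplasm, and F is Mrp2 in deeper 1 µm windows, each summed over both sides.

The center might do worse in rats through confusing open lumen with depleted microvilli, but you need not settle that, as you are choosing on performance. Try the junction ratio first, and score the knockouts with whichever measure best separates dosed from vehicle mice while the vehicle mice agree.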